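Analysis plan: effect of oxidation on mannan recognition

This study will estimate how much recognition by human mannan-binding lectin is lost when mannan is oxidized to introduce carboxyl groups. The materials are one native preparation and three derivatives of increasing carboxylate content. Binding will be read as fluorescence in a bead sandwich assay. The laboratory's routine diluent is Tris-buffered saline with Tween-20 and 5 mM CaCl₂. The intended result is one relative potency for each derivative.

The natural first choice is to run everything in the routine diluent. However, 5 mM calcium can make carboxylated mannan look disproportionately weak, even though calcium vastly outnumbers the carboxylates. Raising it to 30 mM or more can restore some, but not all, of the signal. No general correction factor exists.

We will therefore titrate all four materials at 5, 30 and 100 mM CaCl₂, keeping each level constant through capture, washes and detection. Twofold dilutions will run from 100 ng/mL to well below 3 ng/mL, where native mannan may still saturate the readout. Each level will have its own blanks and an excess-EDTA control.

For each derivative and buffer, R will be the derivative concentration divided by the native concentration at equal unsaturated, blank-corrected signal. A falling R with a stationary native curve will indicate a buffer-dependent deficit. The primary estimate will come from the lowest calcium level at which R plateaus, with further levels added if necessary. We will report every level and describe only the plateau gap as loss that calcium cannot reverse.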